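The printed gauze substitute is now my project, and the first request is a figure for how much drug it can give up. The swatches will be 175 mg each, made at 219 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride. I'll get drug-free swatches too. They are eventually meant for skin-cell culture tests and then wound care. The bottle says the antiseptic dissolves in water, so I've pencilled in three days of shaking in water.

What stands out is that the drug will have been through a 219 °C nozzle inside this blend, while the label describes the purchased powder. Such prints release virtually none of it in water and nearly all within three days in 2 wt% Tween 20. Heat-induced loss of solubility probably contributes, though the polymer could instead be holding the drug until the surfactant loosens it. Either way, my pencilled plan would read far too low.

I need 20 g Tween 20 in 980 g water. I'll give each weighed swatch 20 mL of that, water or our skin-cell medium, and shake for 72 hours at 37 °C. Then I'll read at 280 nm, with standards in each liquid and the drug-free swatches as blanks. The released fraction is concentration × 20 mL / 3.5 mg, adjusted for actual weight and any sampling.

I expect a tenth or less in culture medium, and I can't assume Tween tells me a wound dose. I'll submit the Tween figure as releasable drug and use the medium figure to plan the cell work.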